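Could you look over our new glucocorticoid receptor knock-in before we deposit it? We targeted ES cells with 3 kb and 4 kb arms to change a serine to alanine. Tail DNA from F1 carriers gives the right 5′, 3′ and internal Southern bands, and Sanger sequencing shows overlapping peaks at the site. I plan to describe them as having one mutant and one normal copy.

Hold that description until you have bred homozygotes. A tandem duplication larger than your Southern fragments could keep a normal copy next to the mutant one, and your F1 results would look just as correct.

Intercross carriers, then repeat the blot and sequencing. Animals lacking the normal band and base establish replacement. If none appear, measure dosage by digital PCR, calculating copies as 2 × (carrier target/reference) ÷ (wild-type target/reference). In an F1 carrier, two supports replacement and three indicates an extra copy. Meanwhile, report only that the mutation is present and the fragments are consistent with correct targeting.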